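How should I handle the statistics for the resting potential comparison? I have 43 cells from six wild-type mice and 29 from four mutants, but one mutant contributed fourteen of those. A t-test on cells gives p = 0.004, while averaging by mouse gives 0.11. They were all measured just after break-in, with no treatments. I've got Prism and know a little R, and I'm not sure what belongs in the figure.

I'd use a linear mixed model with genotype as a fixed effect and mouse as a random effect. Cells from one animal aren't independent, so p = 0.004 overstates your evidence. The test on mouse averages is valid, but treats means from few and many cells as equally precise. The mixed model handles both issues.

Make a table with one row per cell and columns for vm, genotype and mouse, giving every mouse a unique ID. In R, load lmerTest and emmeans, with pbkrtest installed, and run `fit <- lmer(vm ~ genotype + (1 | mouse), data = d)`. Then `summary(pairs(emmeans(fit, "genotype")), infer = TRUE)` gives the difference, 95% confidence interval and p value, using Kenward-Roger degrees of freedom, which suit small samples. A singular fit warning means the variance between mice was estimated as zero. In that case, or if you prefer Prism alone, Welch's test on mouse means is a defensible fallback. Prism's nested t test also fits essentially the same mixed model.

Commit to the analysis before seeing its result. Then refit without the fourteen-cell mutant as a sensitivity check, watching the size of the difference more than the p value. Keep that mouse in the main analysis, but say so if the effect depends on it. Check its recording notes too, since a different batch of internal or a drifting reference can shift a whole day's values.

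In the figure, show cells as small, pale dots grouped by mouse, with mouse means as larger symbols and the model estimate and confidence interval for each genotype. Give both sample sizes, the test and the difference in millivolts in the legend, and state whether you corrected the junction potential.

If the interval includes both zero and a difference you'd care about, the result is inconclusive. More mutant mice will then help far more than extra cells per mouse, and you should fix that number before recording.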